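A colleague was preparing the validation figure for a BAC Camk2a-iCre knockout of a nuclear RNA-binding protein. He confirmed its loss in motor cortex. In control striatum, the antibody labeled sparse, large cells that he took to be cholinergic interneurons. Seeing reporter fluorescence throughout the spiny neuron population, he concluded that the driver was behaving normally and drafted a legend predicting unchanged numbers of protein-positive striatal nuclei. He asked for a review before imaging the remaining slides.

The legend should predict a large loss. This line recombines in around 80% of striatal cholinergic interneurons. If the protein is largely restricted to them and the allele deletes efficiently, expect 80–90% fewer positive nuclei.

His inspection could not establish that these cells were spared. They make up under 2% of striatal neurons and are easily missed among fluorescent spiny neurons. Adult CaMKIIα staining would not settle it either, since even brief Cre expression leaves a permanent deletion. He should proceed as follows.

1. Confirm the exact driver in the colony records, because independently made Camk2a lines can differ.
2. Co-stain controls for the protein and choline acetyltransferase (ChAT). Record f, the fraction of protein-positive cells containing ChAT, and also the fraction of ChAT cells containing the protein.
3. Stain the reporter cross for ChAT and score cholinergic cells individually. The fraction carrying the reporter is r. This is the crucial missing measurement.
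4. Calculate the expected knockout-to-control ratio as 1 − f × r. This assumes that other expressing cells are spared and old protein is gone. For f = 1 and r = 0.8, it is 0.2.
5. Count positive nuclei per square millimeter in matched sections from knockouts and Cre-negative littermates. His locus may delete more or less readily than the reporter.
6. Count ChAT cells independently. Preserved density alongside protein loss indicates deletion in living neurons, whereas lower density suggests cell loss or reduced marker expression.

His own counts matter because the expected values rest on limited evidence from the rostral dorsal striatum of young mice.

If both regions lose the protein, either could explain a phenotype. Cortical viral Cre or ChAT-Cre can help separate them. However, ChAT-Cre also reaches most basal forebrain cholinergic neurons, so expression there would call for a striatum-restricted manipulation or local rescue.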